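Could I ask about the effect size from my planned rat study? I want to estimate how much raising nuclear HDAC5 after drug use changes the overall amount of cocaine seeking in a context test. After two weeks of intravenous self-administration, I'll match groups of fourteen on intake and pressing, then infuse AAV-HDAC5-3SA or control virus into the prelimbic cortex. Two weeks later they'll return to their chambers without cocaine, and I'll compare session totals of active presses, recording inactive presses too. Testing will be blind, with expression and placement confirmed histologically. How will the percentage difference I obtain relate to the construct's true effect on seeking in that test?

Let me think about what could separate your estimate from the truth. Matching balances prior intake and pressing, and infusing after training means the construct cannot have altered drug taking. The control virus covers surgery and infection, two weeks is reasonable for expression, and blinding protects the comparison.

Pressing usually peaks early and then declines, so could a session total dilute a brief effect? It could make the percentage smaller than that in the most affected few minutes. But you are asking about the overall amount of seeking, and the total measures exactly that. A brief change counts for as many presses as it actually adds or removes.

That leaves sampling variation. If the standard deviation is roughly 40% of the control mean, fourteen rats per group gives a standard error of about 15 percentage points, or a 95% interval of roughly 30 points either way.

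So your percentage difference should be an essentially unbiased estimate of the construct's true effect in that test, about as likely to fall above it as below.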